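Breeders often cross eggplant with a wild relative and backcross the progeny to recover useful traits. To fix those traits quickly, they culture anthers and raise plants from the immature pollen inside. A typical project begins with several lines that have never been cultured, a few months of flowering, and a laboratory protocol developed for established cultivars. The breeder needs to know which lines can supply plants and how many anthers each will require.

A line's response depends on its induction medium. Standard C medium, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin, yields embryos from some genotypes and only callus from others. Screening on C alone can therefore condemn usable lines, however many anthers are plated. Some of these produce embryos directly within a month on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Each new genotype should be tried on both, with three replicates of 15 anthers per medium and separate scores for callus and embryos.

Microscopy first establishes the anther length richest in vacuolate microspores, often near 5.5–6 mm. Buds from young plants are chilled for 24 hours at 4 °C and surface-sterilised, and the anthers are laid concave side down. Cultures spend eight days in darkness at 35 °C before moving to 25 °C under diffuse light for 16 hours a day. Once induced, they are transferred every 15 days to R medium (4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin, 8 g/L agar). Cotyledonary embryos continue on the MS formulation without hormone.

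Inspection begins in the first week, and early globular bodies are verified by sectioning. Filament callus is somatic and is excluded. Flow cytometry identifies haploids, but spontaneous doubling is common, so markers heterozygous in the donor are also needed. Doubled haploids should retain less than about 5% heterozygosity.

The anther requirement equals the embryo target divided by normal embryos per plated anther, excluding abnormal and albino forms. Somewhat under half of normal embryos can be expected to become established plants.

Support for the alternative medium is limited to one family, laboratory and season. Its benefit cannot be assigned to zeatin riboside alone, since salts, sugar and gelling agent also differ. Genotypes already productive on C should remain there.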